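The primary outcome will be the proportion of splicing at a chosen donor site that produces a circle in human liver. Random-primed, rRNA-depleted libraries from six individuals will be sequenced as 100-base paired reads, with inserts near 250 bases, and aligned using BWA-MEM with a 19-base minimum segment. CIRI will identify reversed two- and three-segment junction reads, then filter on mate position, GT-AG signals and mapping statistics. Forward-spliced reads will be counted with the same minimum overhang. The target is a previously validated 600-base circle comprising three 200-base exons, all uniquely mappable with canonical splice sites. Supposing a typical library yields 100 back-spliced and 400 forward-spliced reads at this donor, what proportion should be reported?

Junction counting was developed for linear RNA and assumes that each junction is equally likely to be sampled and recognized. A very small circle can violate this by being shorter than the library inserts or by being copied repeatedly during reverse transcription. At 600 bases, however, this circle readily yields 250-base fragments, which then behave like linear RNA. Its unique, canonical 200-base exons accommodate 100-base reads, and the overhang requirements match, so any remaining detection bias should be modest.

Reading abundance as splicing frequency also assumes similar product lifetimes. Circles often outlast linear messages, so the fraction of splicing events could be lower than the fraction of surviving junctions. This affects how the figure is labelled, as with any steady-state splicing measure.

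Each product contributes one junction at this donor, so no factor of two is needed. The proportion to report is 100/(100 + 400), or 20%, described as the steady-state back-spliced share of junctions at that donor and calculated separately for each of the six individuals.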